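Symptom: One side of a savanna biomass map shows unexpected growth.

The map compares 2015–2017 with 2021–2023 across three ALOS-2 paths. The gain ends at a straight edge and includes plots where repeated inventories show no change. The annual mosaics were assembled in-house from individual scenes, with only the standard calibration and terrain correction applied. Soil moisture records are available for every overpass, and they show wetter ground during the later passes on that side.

Diagnosis: Wetter soil has probably raised the later backscatter, which the biomass equation reads as growth.

In a provider's finished mosaics, such bands can resist moisture correction, probably partly because the paths have already been adjusted. Those products call for finding outlying path combinations among all early–late year pairs and giving the affected years less weight. Your scenes have had no such adjustment, so their relationship with moisture is intact and the conventional correction is appropriate.

Remedy: Return to the separate scenes. At stable sites, fit backscatter against soil moisture, allowing for each site's baseline and for differences in tree cover. Subtract slope × (overpass moisture − reference moisture) from each scene, using the same reference throughout. Rebuild the mosaics, average each period, convert to biomass, and divide the difference by the elapsed years.

Verification: The edge should fade, unchanged plots left out of the fit should sit near zero, and known clearings should persist. If a step remains, inspect the terrain correction, incidence angles and quality of the moisture records.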